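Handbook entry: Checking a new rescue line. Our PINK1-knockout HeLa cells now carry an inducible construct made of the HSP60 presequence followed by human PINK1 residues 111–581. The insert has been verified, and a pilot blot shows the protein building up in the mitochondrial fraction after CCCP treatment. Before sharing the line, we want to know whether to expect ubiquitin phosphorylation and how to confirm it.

Expect phosphorylation after depolarization, and run the standard assay. Accumulation misleads when PINK1 is anchored directly in the outer membrane, where it can be plentiful yet phosphorylate no detectable ubiquitin or Parkin, despite reports of Parkin recruitment. Our HSP60 presequence delivers it through the TOM complex, and starting at Ile111 preserves the helix that packs against the C-terminal extension. That concern therefore does not apply.

1. Induce the line beside wild type and kinase-inactive D384A at similar levels, because these define full signal and background.
2. Treat with vehicle or 10 µM CCCP for three hours, because activation should depend on depolarization.
3. Check OPA1 cleavage to confirm depolarization, and basal PINK1 cleavage to confirm import.
4. Blot for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, which report amount, autophosphorylation and substrate phosphorylation respectively.
5. Divide each signal by a mitochondrial loading control, then by the corresponding depolarized wild-type value, so that blots are comparable.

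Findings on retargeted PINK1 vary between laboratories, so confirm the response on your own blot before distributing cells.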